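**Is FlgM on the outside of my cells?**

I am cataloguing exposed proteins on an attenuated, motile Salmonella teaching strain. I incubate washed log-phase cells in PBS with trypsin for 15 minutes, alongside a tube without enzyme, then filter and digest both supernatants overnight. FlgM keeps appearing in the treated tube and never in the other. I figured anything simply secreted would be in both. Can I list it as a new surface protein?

**Best answer**

No, that result does not establish surface location. FlgM is a soluble regulator exported through the flagellum, and your two tubes need not collect it equally. Washed cells may yield almost none during a short spell in PBS unless trypsin is there. Your overnight digest makes undigested protein an unlikely explanation, but it cannot restore material that never reached the filtrate.

Sort all your hits into surface-anchored, secreted and cytoplasmic proteins before comparing tubes. Put FlgM with the secreted ones and write that it "showed protease-dependent recovery". Then see whether it rises and falls with ribosomal proteins and elongation factor Tu, which would suggest lysis.

The evidence is slim and the cause is unsettled. Flagellar damage might increase export, trypsin might free cell-associated protein, or peptides might survive filtration better than intact protein. If you need to know, there are sensible but unvalidated checks. Spike intact FlgM into a control before removing cells to measure losses, use inactivated trypsin to see whether cleavage matters, and blot pellets and supernatants to follow release.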